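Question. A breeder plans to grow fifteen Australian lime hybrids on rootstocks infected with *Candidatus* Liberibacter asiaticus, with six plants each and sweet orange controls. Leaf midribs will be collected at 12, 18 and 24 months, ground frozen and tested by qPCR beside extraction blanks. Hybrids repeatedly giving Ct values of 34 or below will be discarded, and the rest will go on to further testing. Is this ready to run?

Model answer. Each scion is attached to an outside supply of the molecule being measured, and a marker that travels or lingers can be mistaken for local production. This is probably why scion stems on infected rootstocks can be positive although their leaves are negative and their budwood transmits nothing.

That error, however, requires a decision based on stem tissue. This breeder is sampling leaves on three occasions, and reproducible leaf infection is a proper reason to discard a genotype. The plan is ready. Run it with the stated cutoff and controls, and discard the repeatedly positive hybrids.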